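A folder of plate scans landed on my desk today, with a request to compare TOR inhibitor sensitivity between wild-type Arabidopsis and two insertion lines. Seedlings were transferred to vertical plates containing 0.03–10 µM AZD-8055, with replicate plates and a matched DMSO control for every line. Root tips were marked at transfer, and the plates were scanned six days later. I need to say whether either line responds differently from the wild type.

Total root growth reflects sensitivity well when inhibition stays steady throughout the assay. That can fail with poorly soluble drugs such as rapamycin, whose effect may vanish in a day or two, making daily marks necessary. These plates contain AZD-8055, which gives sustained inhibition, so the six-day measurements are suitable. I will trace from each transfer mark to the tip, divide mean growth at each dose by that line's DMSO mean, and fit dose-response curves. Then I will compare the concentrations that halve growth, estimating uncertainty from the replicate plates.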